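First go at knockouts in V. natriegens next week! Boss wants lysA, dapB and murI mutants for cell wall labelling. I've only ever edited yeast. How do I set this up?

Use natural transformation with an inducible tfoX plasmid. It's much like PCR-based yeast editing, but with longer homology arms. Get the plasmid and primers now, and make each mutant separately.

- Fuse about 3 kb of each flank to a spectinomycin cassette.
- Grow the tfoX strain overnight at 30 °C in LB with v2 salts, plasmid selection and 100 µM IPTG.
- Dilute 1:100 into 350 µL of Instant Ocean (28 g/L) with IPTG, add 50 to 200 ng of DNA, and leave static for five hours at 30 °C.
- Recover in rich medium for two hours, then plate on 200 µg/mL spectinomycin. Include a no-DNA control and a dns deletion as a positive control.
- Restreak twice, then confirm both junctions, gene loss and supplement or inducer dependence.

For dapB, add a tightly regulated copy first and keep it induced while deleting. Added DAP may not rescue this species, possibly because of poor uptake, which would also hamper DAP labelling. Check by removing inducer and testing growth with 0.3 to 1 mM meso-DAP.

Give murI mutants 1 mM D-glutamate from transformation onwards, because they should otherwise lyse. The lysA mutant should only need lysine (50 µg/mL) in minimal medium. If either deletion fails while the control works, raise the supplement or delete with an inducible copy present.

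Ask whether your boss wants the mutations combined, since DAP labelling often uses a lysA double mutant to keep label out of protein. Freeze clones promptly, as this organism survives poorly in the fridge.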